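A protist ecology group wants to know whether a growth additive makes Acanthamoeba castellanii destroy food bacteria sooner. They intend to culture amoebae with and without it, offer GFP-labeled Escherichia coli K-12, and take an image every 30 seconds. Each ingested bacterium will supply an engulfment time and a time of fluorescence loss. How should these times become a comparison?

Each lifetime is a difference between two frame times, so it is uncertain by about one frame. A 20% shortening of a three-minute lifetime is 36 seconds, barely above that uncertainty. The same shortening of 15 minutes spans six frames. Sensitivity therefore depends on the control's speed.

That speed should be measured. Dictyostelium discoideum DH1-10 grown to 2–5 × 10⁶ cells/mL extinguishes GFP-labeled Klebsiella pneumoniae KpGe with a half-life of about 15 minutes, whereas a few minutes is expected of sparse cultures. Density is the suspected reason, and the result cannot be assumed for Acanthamoeba. If it carries over, unequal growth could imitate or conceal the additive's effect.

So time about 30 bacteria each in sparse and dense untreated cultures, count uptake, and repeat once. Keep sparse cultures if they are already slow. Take dense ones if they alone are slow and feed normally. Otherwise try sparse cultures with faster imaging and more events.

The area under a fluorescence survival curve is the mean lifetime within the observation window. Harvest both groups at the chosen density and report 100 × control area / treated area, reading values above 100 as faster destruction.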